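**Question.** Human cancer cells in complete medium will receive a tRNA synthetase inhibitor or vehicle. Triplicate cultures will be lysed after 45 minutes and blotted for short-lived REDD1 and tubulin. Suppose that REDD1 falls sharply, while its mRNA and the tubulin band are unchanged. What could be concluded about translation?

**Model answer.** The experiment infers production from abundance, which can mislead because abundance also depends on destruction, and both can adapt during prolonged treatment. After days of synthetase knockdown, REDD1 and phospho-eIF2α can appear normal with synthesis down by about 70%. That unexplained failure makes direct labeling necessary in sustained experiments, followed, if synthesis falls, by inhibition of matching depth and duration.

Here, however, treatment lasts 45 minutes, so days of adaptation are not at issue. When synthesis stops abruptly, existing degradation quickly clears a short-lived protein while stable proteins persist. REDD1 is an accepted reporter under these conditions.

The ordinary interpretation therefore holds. Unchanged mRNA argues against transcriptional repression, and unchanged tubulin against underloading. Quantify REDD1 relative to tubulin, compare with vehicle, and report the fall as evidence of the expected acute translation block.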